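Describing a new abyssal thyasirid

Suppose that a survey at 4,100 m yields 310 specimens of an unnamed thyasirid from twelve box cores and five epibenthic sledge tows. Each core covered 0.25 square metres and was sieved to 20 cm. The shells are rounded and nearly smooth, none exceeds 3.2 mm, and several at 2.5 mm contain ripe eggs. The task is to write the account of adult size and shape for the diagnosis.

This material cannot establish full-grown size or form. Bivalves can keep growing and changing shape after maturity, and agreement among stations may only reflect shared gear. Sledges skim the surface, while cores cover little ground. Finding no large animals in area A gives a 95% upper density limit of about 3/A, here one per square metre. Patchiness weakens that limit, and it ignores unsieved depths.

Tabulate lengths by gear, penetration, sieved depth and area. Above all, search regional trawl samples that brought up abundant sediment, including large shells filed under other names. Link candidates to the small specimens by prodissoconch size and sculpture, or DNA. Then plot proportions against length, since larger shells may be more angular and deeply sulcate.

Larger adults are only a possibility, suggested by a few field observations. The same maximum in deep, large-volume samples would support a minute species. Without such samples, write: "Shell to 3.2 mm in the material examined, ripe at 2.5 mm. Larger individuals may have escaped the gear, so full-grown size and form remain unconfirmed."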